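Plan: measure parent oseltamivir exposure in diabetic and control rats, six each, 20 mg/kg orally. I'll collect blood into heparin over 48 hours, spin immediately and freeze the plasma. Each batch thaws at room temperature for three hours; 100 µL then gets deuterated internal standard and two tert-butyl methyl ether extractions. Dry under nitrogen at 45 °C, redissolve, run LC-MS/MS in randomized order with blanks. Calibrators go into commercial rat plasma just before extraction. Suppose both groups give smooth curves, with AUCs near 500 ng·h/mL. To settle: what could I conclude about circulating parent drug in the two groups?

My calibrators and samples are both in rat plasma, but have they been through the same thing? The calibrators meet plasma just before extraction, whereas the drug in the samples sits in it through collection and a three-hour thaw. Oseltamivir is an ethyl ester, and rat plasma, unlike human plasma, is rich in carboxylesterase that converts it to oseltamivir carboxylate. Heparin doesn't inhibit that enzyme, spinning doesn't remove it, and freezing doesn't destroy it.

How fast would hydrolysis need to be to matter? Even a three-hour half-life would cost up to half the parent, and a one-hour half-life nearly 90%. In uninhibited rat plasma I'd expect a timescale of roughly tens of minutes to hours, so the loss is probably large. The deuterated standard corrects for extraction and ionization, but it arrives after the damage. Fresh calibrators would look fine, and approximately first-order loss would leave the curves smooth.

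Could the loss cancel between groups? Only if their esterase activities match. Diabetes can alter liver enzyme expression and plasma proteins, so I can't assume that, and randomizing the run won't help. As an illustration, if control samples retain 25%, plasma with 50% more activity retains 12.5%, enough to hide a twofold difference in exposure.

So I could conclude only that similar amounts of parent survived handling. The 500 ng·h/mL probably substantially underestimates circulating exposure in both groups, and it doesn't establish that their exposures are equal. I'd collect into chilled tubes already containing an esterase inhibitor such as dichlorvos, spin cold, thaw briefly on ice and prepare calibrators in equally inhibited plasma. Before dosing, I'd spike fresh blood from both groups and carry it through the whole procedure, checking that parent is retained and carboxylate doesn't appear.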